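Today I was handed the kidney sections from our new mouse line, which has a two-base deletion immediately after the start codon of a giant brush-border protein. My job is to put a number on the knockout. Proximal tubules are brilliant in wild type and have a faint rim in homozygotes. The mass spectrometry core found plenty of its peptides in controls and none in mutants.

Ordinarily I would use the mutant as my blank, but that guarantees an answer of zero. Such frameshifts can spare up to around 10% of the protein, even past numerous out-of-frame ATGs, and peptide searches can miss it. That figure comes from just one protein, so I must measure ours.

I need an independent gene deletion with a checked locus and no transcript. After staining all three genotypes together, I will calculate (mutant − null)/(wild type − null) from unsaturated means. Meanwhile, I will subtract only no-primary background and label the rim possible residual protein.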